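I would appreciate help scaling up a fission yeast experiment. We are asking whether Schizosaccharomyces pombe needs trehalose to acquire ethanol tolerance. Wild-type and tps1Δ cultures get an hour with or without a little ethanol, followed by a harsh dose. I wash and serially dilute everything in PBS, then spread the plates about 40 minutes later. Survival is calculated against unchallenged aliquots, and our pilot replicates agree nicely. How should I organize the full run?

First, find out whether the mutant survives those 40 minutes in buffer. Take both strains, primed and unprimed, before and after challenge. Wash and dilute portions in PBS, fresh medium or 1 M sorbitol, leave them for 40 minutes, and plate. Calculate recovery as colonies from each liquid divided by colonies from medium.

This matters because PBS can kill yeast lacking trehalose, probably by hypoosmotic shock. That evidence is limited and comes from Candida albicans, so your species needs its own check. Your calculated survival is the real value multiplied by the ratio of challenged to unchallenged dilution survival. If ethanol injury halves the fraction that tolerates PBS, you will report half the real survival in every replicate. Priming may shift that ratio too, creating or concealing tolerance.

For the full run, wash and dilute both strains in sterile 1 M sorbitol unless its recovery is poor, and stagger samples for prompt plating. Use prototrophs with matched markers. Choose each strain's challenge so that survival can measurably rise or fall, and compare primed with unprimed cells at that dose.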